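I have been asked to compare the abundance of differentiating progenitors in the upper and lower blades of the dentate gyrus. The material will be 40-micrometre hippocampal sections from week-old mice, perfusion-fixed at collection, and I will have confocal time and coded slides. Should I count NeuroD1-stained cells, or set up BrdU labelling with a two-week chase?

I would be letting one marker speak for a developmental stage, which is safe only where the two are known to go together. Moving tissue into a new environment can separate them. In cultured hippocampal slices, bulk NeuroD1 mRNA can barely move for two weeks while granule cell production falls about 90%, and DCX and Hes5 are better guides. Maturing cells may fail to extinguish it there.

My tissue, though, is fixed in the animal, and I will be scoring individual cells. That is exactly the use for which NeuroD1 is established, and its behaviour in culture takes nothing away from it. A BrdU chase would tell me about surviving progeny, which is a different question.

I will stain for NeuroD1 as usual, sample sections systematically through the hippocampus, and compare the density of positive nuclei between the blades of each mouse.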